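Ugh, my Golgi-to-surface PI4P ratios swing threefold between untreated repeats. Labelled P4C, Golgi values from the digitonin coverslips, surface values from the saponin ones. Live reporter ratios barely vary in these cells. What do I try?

Stop dividing one coverslip by another. With steady live ratios, the likeliest cause is that your two preparations vary independently, so dividing compounds their errors. Separate detergents are needed for antibodies, but P4C can show both pools in one cell with saponin:

1. Fix for 20 minutes at room temperature in 4% formaldehyde with 0.2% glutaraldehyde, prewarmed to 37°C. Rinse and quench in 50 mM ammonium chloride for 20 minutes.
2. Stain for 45 to 60 minutes with 500 nM P4C, 0.5% saponin and 5% BSA in 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2. Keep everything ice-cold, including washes. A metal plate on ice helps.
3. P4C can lose activity or wash off. Spin a fresh aliquot each time, time the three washes, and post-fix in 2% formaldehyde for ten minutes on ice, then ten at room temperature.

Divide background-subtracted Golgi by surface intensity in each cell, using marker-defined masks. The pools may not stain equally efficiently, so treat this as a relative index. Check in your cells that GSK-A1 raises it and PI4KIIIβ-IN-10 lowers it (each 100 nM, 30 minutes).

Test this with three untreated coverslips on three days, matching cell density and imaging settings, and plot each pool separately too. Scatter within a day points to handling, while shifts between days point to reagents, cultures or the microscope.

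If it stays noisy, report each pool normalised to untreated controls stained alongside, and use the live reporter for the ratio. You can also fix the reporter cells without detergent, checking first that the result matches live imaging.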